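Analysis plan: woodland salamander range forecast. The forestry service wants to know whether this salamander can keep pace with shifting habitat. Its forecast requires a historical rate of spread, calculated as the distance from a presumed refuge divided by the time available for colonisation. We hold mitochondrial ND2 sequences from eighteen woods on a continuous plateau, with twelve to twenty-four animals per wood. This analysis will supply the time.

No date will enter the forecast until we have checked how many expansions it might represent. A single spatial expansion model can pass its fit test while describing only the dominant of two nonzero mismatch peaks. Choosing the wrong event could change the spread rate severalfold.

1. We will fit that model in Arlequin to every polymorphic wood, all of which meet the ten-sequence minimum. Overlays of fitted and observed distributions will record any peak that τ ignores.

2. We will combine the plateau's woods, regardless of differentiation, to reveal peaks lost locally by chance. Pooled peaks will count only if they recur within woods, since subdivision also generates them.

3. If one nonzero peak is consistent and the model fits, τ and its bootstrap interval will be used. If two recur or the estimates split into two groups, we will proceed to simulation without averaging.

4. Single and successive expansions will be simulated in SPLATCHE, modified if necessary. The second expansion will begin on an empty grid with about 50 founders from the filled first grid. Initial settings of 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2 will be adapted to salamanders. Timing will follow the observed peaks, and sampling will match ours.

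5. Observations will be judged against each scenario's mean and 95% envelope from 1,000 replicates. Individual replicates should reproduce the differences among woods. Significant neutrality tests will not be required.

6. Supported peaks will be dated as mode × g/(2μL), where g is years per generation, μ is mutations per site per generation and L is alignment length. Each event will receive a separate forecast spanning woods and plausible rates.

Two-event dating rests on limited evidence, and agreement with tuned simulations is not proof. We will map haplotype clusters and seek nuclear confirmation. If secondary contact or old subdivision explains the peaks, their ages reflect divergence and will not be converted into spread rates.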